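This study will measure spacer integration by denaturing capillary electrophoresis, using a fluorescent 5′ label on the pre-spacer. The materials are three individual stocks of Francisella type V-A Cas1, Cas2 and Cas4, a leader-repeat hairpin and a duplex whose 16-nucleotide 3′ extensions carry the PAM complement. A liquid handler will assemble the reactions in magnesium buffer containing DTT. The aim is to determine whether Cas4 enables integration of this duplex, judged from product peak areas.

**Primary comparison.** We will compare Cas4-first wells with wells lacking Cas4. A single dispense of all three proteins could falsely suggest that Cas4 contributes nothing, because Cas1 can suppress its nuclease. A different detector cannot reveal products that never formed.

**Dispensing.** The handler will combine 10 nM duplex with about 5 µM Cas4 and hold it at 18 °C for 30 minutes. It will then add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin. After 30 minutes at 30 °C, EDTA and proteinase K will end the reaction. A pilot titration and time course will fix a Cas4 exposure that leaves a persistent shortened peak.

**Controls.** Support for the order effect is limited to qualitative gels, so each plate will include simultaneous wells. We will also include pre-trimmed duplex without Cas4, a catalytic Cas4 mutant and cleavage reactions with and without Cas1.

**Interpretation.** We will report product area as a fraction of total labelled signal. Product in staged wells, absent with the mutant or without Cas4, will support a trimming requirement even if simultaneous wells are empty. Claims about PAM removal will await junction sequencing.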